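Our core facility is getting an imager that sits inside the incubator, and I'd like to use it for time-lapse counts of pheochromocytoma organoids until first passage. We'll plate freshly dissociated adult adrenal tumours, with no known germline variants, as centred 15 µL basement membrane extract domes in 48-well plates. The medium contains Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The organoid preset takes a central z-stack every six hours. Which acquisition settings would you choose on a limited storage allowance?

Replace the central stack with a tiled, wall-to-wall scan at 4× that includes the floor and the full dome depth. Save storage by scanning less often, starting at plating and repeating at least weekly.

In this kind of culture, organoids emerge outside the matrix, from about two weeks or later. Cells inside form a web that often contracts into a dense cluster. The preset could give you a detailed film of that contraction while the organoids grow out of view.

Have the software report outside organoids, any inside organoids and dense clusters separately. Fix one size threshold for the whole run, and exclude aggregates visible in the first scan.

Your pipetting needs to protect the same area. At each of the two or three weekly feeds, use the latest scan to pick a clear spot, draw gently, and inspect the medium before discarding it. At passage, keep the medium and rinse the floor before dissolving the dome. Rescan for anything left, and take both the organoids and the cluster into the next plating.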